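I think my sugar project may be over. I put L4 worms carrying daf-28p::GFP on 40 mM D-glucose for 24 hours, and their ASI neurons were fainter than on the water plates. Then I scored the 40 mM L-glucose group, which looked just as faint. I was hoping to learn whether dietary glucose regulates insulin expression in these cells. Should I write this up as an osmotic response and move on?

No, the cause is still open. L-glucose tests whether the sugar must be metabolized, and it can mimic a real glucose response, so it cannot be your sole osmotic control. Run your three groups again with a fourth on 40 mM sorbitol, and compare each glucose directly with sorbitol, reporting confidence intervals. If sorbitol dims ASI equally, osmolarity is the likely explanation. If it resembles water while both glucoses fall clearly below it, the evidence favors an effect of glucose that needs no metabolism, though the mechanism would remain unknown.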